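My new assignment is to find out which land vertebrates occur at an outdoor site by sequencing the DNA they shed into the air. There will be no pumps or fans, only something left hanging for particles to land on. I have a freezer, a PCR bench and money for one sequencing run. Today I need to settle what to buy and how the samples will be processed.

I should use dry sterile cotton gauze together with DNeasy Blood & Tissue. A tacky surface is tempting, but whatever it holds still has to get through extraction and PCR. Paraffin gauze may give me only half as many taxa, and so may cotton with a different kit. Adhesive plate seals bring non-specific bands that resist troubleshooting.

I will mount 7.5 cm squares on decontaminated steel rings, more than twelve if possible, open to wind and falling dust. After two days they go to −20°C. Each gets lysed whole for one hour without bead beating, then eluted twice with 50 µL, with a five-minute wait before the first spin.

I need both mammal primers, with a human blocker, and general vertebrate primers, since each finds animals the other misses. I will start at 40 cycles, check for clean bands and pool triplicates.

My yardstick will be wild taxa, as DNA concentration and domestic animals can flatter a weak workflow. This advice has had little field testing, so I would confirm it with equal-sized collectors side by side in an unfamiliar climate.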